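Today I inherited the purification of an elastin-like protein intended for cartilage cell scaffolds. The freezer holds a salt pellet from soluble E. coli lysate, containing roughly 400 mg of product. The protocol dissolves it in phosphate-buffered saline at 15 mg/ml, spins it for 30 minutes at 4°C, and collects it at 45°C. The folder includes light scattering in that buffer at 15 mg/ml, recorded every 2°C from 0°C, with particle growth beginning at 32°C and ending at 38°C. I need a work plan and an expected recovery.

My first question is whether the cold spin could take product down with the debris. That happens with hydrophobic constructs that start aggregating around the centrifuge temperature. Their solutions may look clear while holding early aggregates, and losses grow as the spin lengthens. The remedy there is a shorter spin, tried before urea, which can put the transition out of reach.

This protein does not start aggregating until 32°C, which is 28 degrees above the spin. The scan used my buffer and my concentration, so it applies directly. A little rotor warming cannot close that gap. Cutting the time would gain almost nothing, and I will follow the existing protocol.

1. I will dissolve the pellet in cold buffer at 15 mg/ml, mixing thoroughly so that undissolved lumps do not carry product away. It came from soluble lysate, so there is no urea to remove.
2. I will save a sample of the input and spin the rest for the full 30 minutes at 4°C.
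3. I will transfer the supernatant, record its volume, and keep the pellet for the routine gel.
4. I will warm the liquid to 45°C, comfortably past the end of the transition, and centrifuge it at that temperature to collect the protein.
5. I will redissolve the warm pellet in cold buffer, assess purity on a gel, and read A260/A280 for nucleic acid.
6. I will correct band intensities for dilution and volume, then calculate the cold-spin loss as product in the cold pellet divided by product in both cold fractions.

The supernatant should contain 400 mg × (1 − loss). I expect that loss to be small, mostly liquid trapped in the debris, so I will plan on nearly the whole input reaching the warm step.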